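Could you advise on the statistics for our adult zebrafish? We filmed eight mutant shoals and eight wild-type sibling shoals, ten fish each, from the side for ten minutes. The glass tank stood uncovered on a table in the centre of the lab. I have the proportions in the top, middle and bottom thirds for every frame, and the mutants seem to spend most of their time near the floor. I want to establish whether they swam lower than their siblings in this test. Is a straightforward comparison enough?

Yes. The worry with depth assays arises when fish are filmed in a sheltered chamber, which can erase a mutant's bottom-dwelling while wild types look normal. Your tank was open to the room, so that masking does not apply.

Go ahead with the usual comparison. Average each zone's proportion over time within each shoal, giving eight replicates per genotype. Subtract the wild-type mean from the mutant mean for the bottom third and give a Welch 95% confidence interval. Show the other two zones alongside it, and state where the tank stood.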